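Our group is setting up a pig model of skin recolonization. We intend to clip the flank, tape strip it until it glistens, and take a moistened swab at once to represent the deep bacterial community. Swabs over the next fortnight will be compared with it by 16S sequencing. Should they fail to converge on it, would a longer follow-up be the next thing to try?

Notice that one depth is serving two purposes, causing the damage and supplying the standard for recovery. Damage severe enough to clear a population leaves little of it to describe, and waiting longer won't bring real samples closer to a standard made of noise.

Glistening skin has lost essentially all its stratum corneum. On the human upper buttock, bacterial DNA can vanish from swabs well before that, at about 15 strips, although findings vary among laboratories. In pigs this is only a suspicion, but if it holds, you would mistake an empty reference for slow recolonization.

I would start with a depth series. Swab separate flank patches after 0, 5, 10 and 15 strips, continuing towards glistening if the signal persists, and run 16S qPCR beside air-exposed swabs. The deepest level dependably above those blanks becomes your reference. The human guide is about 10 strips for the baseline and 15 for the wound, but use your own counts. Then give each baseline depth its own patch on one flank, and wound the other flank in as many patches as you have follow-up visits.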